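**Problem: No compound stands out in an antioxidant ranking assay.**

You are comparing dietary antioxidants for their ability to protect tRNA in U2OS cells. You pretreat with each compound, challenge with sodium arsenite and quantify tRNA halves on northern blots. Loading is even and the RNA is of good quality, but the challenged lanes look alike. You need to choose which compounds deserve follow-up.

**Likely cause:** Even N-acetylcysteine (NAC) leaves arsenite-induced cleavage unchanged, so useful antioxidants may look inactive.

**Fix:** Rank the compounds against 100 µM menadione for 2 hours. It produces abundant halves by both liberating RNases from the inhibitor RNH1 and oxidatively blocking RTCB ligase. Arsenite lacks the ligase block, and peroxide lacks the RNase release.

**Check:** Experience differs among labs, so first establish that menadione raises halves above vehicle and that 5 mM NAC erases the increase. Confirm with a non-thiol antioxidant, because thiols can appear protective by reacting with menadione.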